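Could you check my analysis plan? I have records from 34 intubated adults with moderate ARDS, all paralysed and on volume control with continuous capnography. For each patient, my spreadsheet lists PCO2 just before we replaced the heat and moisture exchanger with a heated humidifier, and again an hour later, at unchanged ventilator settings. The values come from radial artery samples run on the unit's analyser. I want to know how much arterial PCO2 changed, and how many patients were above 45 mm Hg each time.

Use the values as recorded, in an ordinary paired analysis.

The thing to check with ventilated patients is where the PCO2 came from. When ordinary end-tidal readings stand in for arterial values in ARDS, they run roughly 11 mm Hg low, and more in hypercapnia. That is when it helps to read the first exhalation after a 10-second inspiratory hold, with a 4-second expiration. Your numbers were measured in radial artery blood, so there is no gap to close.

1. Subtract each patient's first value from the second.
2. Plot the differences to look for skew and entry errors.
3. Report the mean change with its 95% confidence interval. For 34 pairs, this is the mean ± 2.03 × SD/√34, using the standard deviation of the differences.
4. Count the patients above 45 mm Hg at each time, and use an exact McNemar test if you want to compare the proportions.

Describe the result as a before-and-after change, since a patient's condition can also drift within an hour.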